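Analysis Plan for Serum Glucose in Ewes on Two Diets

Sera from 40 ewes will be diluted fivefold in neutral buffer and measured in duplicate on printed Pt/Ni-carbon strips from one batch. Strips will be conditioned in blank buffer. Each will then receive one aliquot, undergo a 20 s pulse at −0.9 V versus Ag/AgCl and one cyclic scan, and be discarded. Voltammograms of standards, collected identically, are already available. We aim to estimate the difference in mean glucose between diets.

A hasty analysis that corrected these readings for cumulative electrode fouling would introduce an error of its own. Such fouling arises when one Pt/Ni surface scans glucose repeatedly, plausibly because gluconate stays on oxidized nickel. It is managed with a hold near −0.2 V for 60 s between scans. Here, each strip is discarded after its only glucose scan, so no product can reach a later measurement. We will use ordinary batch calibration, with no cleaning hold or fouling correction.

For each strip, we will calculate R = |anodic current near +0.7 V / cathodic current near +0.5 V|. We will fit R against standard concentration over the range that is linear for this batch, interpolate the samples and multiply by five. Samples above that range will be diluted further and measured on new strips, using the revised dilution factor. Blanks and spiked sera will check background and recovery. Duplicates will be averaged for each ewe, and the difference between diets will be reported with a 95% Welch confidence interval.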